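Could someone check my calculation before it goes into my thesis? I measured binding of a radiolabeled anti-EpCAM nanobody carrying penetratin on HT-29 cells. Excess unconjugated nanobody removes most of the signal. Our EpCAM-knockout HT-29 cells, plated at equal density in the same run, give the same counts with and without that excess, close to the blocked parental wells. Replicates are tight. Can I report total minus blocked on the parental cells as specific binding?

Yes, you can. The concern with penetratin conjugates is that excess plain nanobody sometimes removes receptor-independent binding too, which inflates the apparent specific signal. That reveals itself as a drop on receptor-negative cells, which you would then deduct.

Your matched knockout reads the same with and without competitor, so there is nothing to deduct. Its agreement with the blocked parental wells also suggests that competition was essentially complete. Subtract the parental blocked mean from the parental total mean, propagate their errors, and report the difference as EpCAM-specific binding.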